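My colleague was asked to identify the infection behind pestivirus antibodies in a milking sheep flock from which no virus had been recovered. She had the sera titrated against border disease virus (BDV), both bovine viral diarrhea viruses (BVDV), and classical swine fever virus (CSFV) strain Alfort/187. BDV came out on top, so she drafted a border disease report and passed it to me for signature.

I would hold this report. Alfort/187 represents only CSFV genotype 1. Antibodies to a CSFV-related ovine pestivirus can barely neutralize it while strongly neutralizing genotype 2, leaving BDV to win by default. Repeat the titrations side by side, adding two genotype 2 strains and, ideally, the ovine virus. Compare each species' best titer. Probable BDV requires a fourfold lead, including over genotype 2. If genotype 2 instead leads BDV and BVDV fourfold, ask the veterinary authority to exclude swine fever. Support for this pattern is slim, so seek fetal material to sequence.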